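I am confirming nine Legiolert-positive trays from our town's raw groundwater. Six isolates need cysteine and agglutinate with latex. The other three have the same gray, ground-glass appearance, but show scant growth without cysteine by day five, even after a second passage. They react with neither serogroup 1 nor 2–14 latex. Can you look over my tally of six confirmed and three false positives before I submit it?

Change those three to "presumptive L. pneumophila, identification pending." Some environmental strains grow sparsely without cysteine through repeated passage and are latex-negative too, so your two tests can be wrong together.

Run mip qPCR on the well fluid, or duplicate MALDI-MS on colonies, requiring at least one score above 2.00. Identification by either confirms the species. Before declaring any false positive, test the sample's other positive wells and dilutions. The pattern alone proves nothing, and its frequency is unknown, so without species testing the three stay presumptive.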